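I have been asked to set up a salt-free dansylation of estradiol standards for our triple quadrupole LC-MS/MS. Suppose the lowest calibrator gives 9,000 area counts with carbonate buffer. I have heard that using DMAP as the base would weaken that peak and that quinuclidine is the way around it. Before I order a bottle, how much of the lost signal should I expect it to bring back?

I should get nearly all of it back. DMAP alone costs about a third of the dansyl signal, so I would expect around 6,000 counts, while quinuclidine in acetonitrile should put me near 9,000 again. With pyridine-3-sulfonyl chloride, DMAP would cost more than half. The reason is unknown, but the remedy is established for estradiol standards with both reagents. I would keep DMAP for the aryl fluoride MPDNP-F, where it does slightly better. For this job I will order quinuclidine and dansylate in acetonitrile at 60 °C for 15 minutes.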